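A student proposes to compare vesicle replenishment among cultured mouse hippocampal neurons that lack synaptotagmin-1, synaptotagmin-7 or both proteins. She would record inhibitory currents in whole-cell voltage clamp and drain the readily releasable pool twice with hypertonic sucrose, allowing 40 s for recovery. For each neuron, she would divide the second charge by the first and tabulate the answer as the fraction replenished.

Question 1. Why could her table mislead?

Her calculation assumes that the recording stays the same. In these neurons, access resistance, which separates the pipette from the cell interior, roughly doubles from one sucrose pulse to the next. Circuit theory says that this will diminish the second response and make replenishment seem less complete.

Question 2. What should she do?

She should cancel pipette capacitance and hyperpolarize by 5 mV, 100 ms ahead of each pulse. Dividing that step by the peak capacitive current estimates the resistance. Both values and their ratio belong in her table for every genotype.

If resistance rises, she should give fresh cells isotonic pulses. A rise there calls for attention to solution delivery or patch stability, whereas a rise confined to sucrose implicates that solution.

Next she should calculate each voltage error as current I times uncompensated resistance R, and set it against V, the gap between holding and reversal potentials. If it is appreciable, the first thing to try is series resistance compensation, reset before each pulse. She should also recalculate each point as I/(1 − IR/V), using magnitudes, then subtract the steady current, integrate, and see whether her conclusion holds.

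Question 3. A classmate asks, "How much can she trust those fixes, and what if they don't do the job?"

Both rest on theory and aren't proven cures for this bias. The formula assumes a linear conductance, and it misses dendritic voltage errors and resistance changes within a pulse. If compensation proves unworkable, raw ratios still offer a rough comparison between identically recorded genotypes with similar resistance rises and voltage errors. Both must match, because an equal rise should distort larger currents more. If either differs, she should drop any conclusion that disappears on correction. Unless errors are negligible in both pulses, she should head her table "Relative recovery at 40 s."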